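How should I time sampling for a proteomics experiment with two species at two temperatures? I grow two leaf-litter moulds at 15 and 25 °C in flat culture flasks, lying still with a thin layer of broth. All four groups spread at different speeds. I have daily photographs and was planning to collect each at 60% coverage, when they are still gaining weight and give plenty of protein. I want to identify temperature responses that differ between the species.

Measure the free amino acids left in each flask, and let that decide which cultures you compare. In a thin, still layer, half can be consumed when only 20% of the surface is covered. Mats continue gaining weight after the supply ends, possibly from internal reserves, so your cultures could look healthy at 60% and be badly depleted. A glucose test would not settle it. Since species respond differently to depletion, it could imitate or conceal the interaction you want, even if all groups were equally depleted.

1. Use one broth batch at one depth, and save some uninoculated as your reference.
2. Pilot all four combinations, taking broth from roughly 10% to 80% coverage. In rectangular flasks, divide mat area by liquid surface area on your photographs. Sample fast growers often, as they can go from half their supply to almost none in about a day.
3. Remove hyphae by filtration, precipitate protein, and run an amino acid analyzer for free amino acids and ammonium. Ninhydrin with a glycine standard costs less but includes ammonium in its signal. The fraction remaining is spent concentration divided by reference concentration.
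4. Give each combination its own collection size, at which about half or more remains. Try 20% coverage first, and grow extra flasks to pool for protein.
5. Freeze and test broth from every experimental flask, because a vigorous inoculum gets ahead of schedule.
6. Drop depleted cultures before pooling or mass spectrometry, using limits chosen beforehand, such as 40–70% remaining.
7. Check that residual concentrations are similar across groups, and publish them.

That window has not been validated, and nobody should assume that half-depleted cultures are unaffected. An earlier harvest would help you check. The coverage guide also comes from oomycetes in rye broth, so trust your own pilot, and track a different nutrient if it disappears first.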